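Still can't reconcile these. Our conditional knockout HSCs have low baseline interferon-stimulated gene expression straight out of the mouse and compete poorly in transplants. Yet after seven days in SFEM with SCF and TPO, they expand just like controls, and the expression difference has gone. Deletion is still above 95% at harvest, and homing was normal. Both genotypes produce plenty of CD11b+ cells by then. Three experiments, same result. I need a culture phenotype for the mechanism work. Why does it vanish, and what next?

My best bet is that the culture masks the phenotype, so try PVA medium next. SFEM contains albumin and favours differentiation, so by day seven you are mostly measuring progenitors and myeloid cells, whose inflammatory cytokines may replace the basal interferon signalling your knockout lacks. PVA keeps those cytokines low. Alternatively, controls may lose the tonic interferon they received in vivo, or the defect may only appear under transplant stress.

1. Compare both genotypes in SFEM and albumin-free F-12 containing 0.1% PVA, ITS-X, HEPES, glutamine, 10 ng/ml SCF and 100 ng/ml TPO. Seed 50 to 100 HSCs per fibronectin-coated well and change the medium completely every two to three days from day five. Count EPCR+CD150+CD48− LSK cells at days 7, 14 and 21, and test whether the knockout/control ratio is lower in PVA.
2. Check which genotype moved. Compare Ifit1, Isg15 and Irf7 in sorted HSCs at days 0, 1 and 7 in both media. Knockouts rising suggests culture-induced stimulation, whereas controls falling suggests a missing signal.
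3. If the defect appears only in PVA, cytokine compensation still needs testing. Measure supernatant CCL5, IL-1β and IFN-β, then add 160 ng/ml IFN-γ to PVA and look for a knockout-specific benefit, which may be partial.
4. If controls lose expression, titrate IFN-β at roughly 1 to 100 U/ml, reading pSTAT1 at 30 minutes and transcripts at four hours. Interferon raises Sca-1, so lean on EPCR+CD34− gating.
5. Mix congenically marked genotypes 1:1 alongside separate cultures. Ratios can reveal small disadvantages, although shared factors may rescue the knockout.

If nothing separates them, transplant the cultured cells. A persistent defect would mean expansion is the wrong readout, and I'd do the mechanism work in fresh HSCs.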